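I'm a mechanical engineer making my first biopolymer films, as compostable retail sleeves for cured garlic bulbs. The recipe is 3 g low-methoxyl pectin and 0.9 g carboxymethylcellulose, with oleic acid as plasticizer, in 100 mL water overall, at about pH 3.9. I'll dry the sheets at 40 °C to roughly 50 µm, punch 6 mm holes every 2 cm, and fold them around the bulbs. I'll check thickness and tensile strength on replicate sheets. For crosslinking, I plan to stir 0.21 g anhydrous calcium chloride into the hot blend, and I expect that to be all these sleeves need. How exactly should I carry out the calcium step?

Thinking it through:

Is the calcium dose sensible? Your 0.21 g is about 1.9 mmol, or 25 mg of calcium per gram of pectin. I estimate that this could pair roughly a third to a half of the pectin's free carboxyl groups. That is a useful level of crosslinking. Is pH 3.9 too low? No. Enough of those groups are ionised to bind calcium.

Could the blend gel before you cast it? It could if calcium arrives as a solid or the mixture cools. Heat weakens the junctions, and slow addition avoids local excess. I regard this as a matter of ordinary technique. Will oleic acid take up the calcium as soap? I expect little of that, because it stays mostly protonated at this pH.

Do the sleeves need a second crosslinking bath? I see no reason for one. A bath could improve wet strength, but cured garlic is stored dry. The holes will let moisture escape, so the film need not be a barrier. Your tensile tests will show whether it is strong enough to handle.

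How would I do it, then? I would dissolve the polymers fully in 80 mL of deionised water, heat to about 80 °C, and homogenise in the oleic acid. I would dissolve the calcium chloride in the remaining 20 mL and warm that to match. Next, I would add it dropwise over five to ten minutes with strong stirring. I would replace any evaporated water and stir gently for a few minutes to release bubbles. Then I would pour at once into warm, level trays, before the blend cools below about 70 °C. A wet depth near 1.5 mm should dry to roughly your target at 40 °C.

I am reasonably confident that this single calcium addition is enough. Go ahead as planned.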